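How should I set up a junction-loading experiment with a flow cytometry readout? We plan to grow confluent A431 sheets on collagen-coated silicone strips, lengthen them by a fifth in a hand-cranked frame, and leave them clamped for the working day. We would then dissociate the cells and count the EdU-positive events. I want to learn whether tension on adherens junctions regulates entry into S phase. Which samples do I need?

**Best answer:** You need clamped and relaxed strips, each with and without a focal adhesion kinase (FAK) inhibitor. However you count them, A431 sheets show no clear EdU change under sustained stretch alone, but show a junction-dependent fall when stretched with FAK inhibited. Stretch activates FAK, whose growth signal probably hides the junctions' effect. Labs have had differing results, so run all four groups together to check yours.

Add 10 µM PF-573228 or vehicle two hours before cranking, to the relaxed strips too, and leave it on. Hold 20% stretch for eight hours, with 10 µM EdU for the last two. Blot spare strips to verify that FAK Tyr925 phosphorylation rises with stretch and that the drug prevents this.

Within each treatment, divide the clamped EdU-positive fraction by the relaxed one. A smaller ratio with the drug fits masking. Confirm it by blocking FAK another way, in case the compound itself sensitizes cells to stretch.

Then compare α-catenin and control knockdowns, clamped and relaxed, all with inhibitor. Credit the junctions if the knockdown removes the fall.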